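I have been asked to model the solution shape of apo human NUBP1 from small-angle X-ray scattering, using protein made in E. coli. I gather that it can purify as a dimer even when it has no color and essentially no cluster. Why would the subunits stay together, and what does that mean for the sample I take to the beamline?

The dimer depends on the C-terminal cysteines, since replacing both with alanine gives a folded monomer. It survives 5 mM DTT and appears after anaerobic purification too, which argues against an ordinary disulfide. Overnight pyridine-2,6-dicarboxylic acid (PDC) converts it to monomer. A stray metal linking the cysteines is therefore the probable cause, though PDC might be acting some other way.

My choice of sample does not depend on settling that. Treated protein is monomeric and dimerizes on cluster binding, so an envelope fitted to untreated stock would hide the switch.

I will incubate overnight at room temperature in 100 mM PDC and 25 mM MOPS, pH 7.0, alongside a salt control of equal ionic strength. I will size both, the stock and the fold-checked mutant at one concentration in 5 mM DTT. After removing PDC, I will test on spare material whether anaerobic cluster add-back restores dimer only with sulfide and the cysteines present.

If the treated protein and mutant are monomeric while the controls remain dimeric, the treated protein goes to the beamline as my working apo form.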